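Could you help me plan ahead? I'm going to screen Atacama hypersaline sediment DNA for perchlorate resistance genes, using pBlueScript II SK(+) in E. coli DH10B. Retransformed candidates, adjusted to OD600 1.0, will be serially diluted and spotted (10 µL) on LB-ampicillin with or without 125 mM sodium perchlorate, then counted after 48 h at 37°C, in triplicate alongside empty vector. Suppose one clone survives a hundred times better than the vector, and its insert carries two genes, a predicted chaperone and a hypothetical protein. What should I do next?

My colony counts report whether a cell can grow on that plate, so I first ask what else could give a hundredfold advantage. A host mutation is unlikely, because the plasmid has been retransformed. Differences in viable cells per unit of OD cancel when I divide by the counts without perchlorate. If the insert did nothing, I would expect its surviving fraction to match the vector's.

Could I be measuring salt tolerance? Adding 125 mM sodium perchlorate contributes roughly 250 mOsm, equivalent to about 0.7% extra NaCl. E. coli grows well with that addition, and salt would need to be several times higher to cut plating efficiency severely. The killing is therefore very probably due to perchlorate, and one plate with 125 mM extra NaCl would document that.

The open question is which gene is responsible. A chaperone is plausible, since perchlorate destabilises proteins, but annotation cannot exclude its neighbour or a need for both.

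I would next subclone each gene separately into the same vector, retaining its ribosome-binding site and keeping orientation and promoter context comparable. I would repeat the spot assay in fresh DH10B alongside the full insert and empty vector, then confirm the result by frameshifting each gene in the original insert. If one gene protects alone and its disruption removes protection, I have my resistance gene. If neither works alone despite being expressed, and both disruptions abolish protection, they act together. Afterwards, I would test heat and peroxide to see how broad the protection is.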